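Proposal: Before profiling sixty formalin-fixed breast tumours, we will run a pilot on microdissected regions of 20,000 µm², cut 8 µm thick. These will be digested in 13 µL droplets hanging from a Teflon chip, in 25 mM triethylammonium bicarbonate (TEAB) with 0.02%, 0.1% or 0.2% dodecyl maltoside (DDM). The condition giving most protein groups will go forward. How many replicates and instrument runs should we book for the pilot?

Review: The run count depends on the list of conditions, and yours varies the amount of an additive without asking whether it is needed. When a protective ingredient moves into a new format, the problem it solved may shrink while its side effects persist. A series in which every sample receives it will still produce a winner, however well replicated, even if every dose is harmful.

Here the ingredient is DDM, normally used to limit adsorption, of which there is probably little on a small patch of Teflon. You could well select 0.02%, call it the optimum, and carry an avoidable loss through all sixty tumours.

In hanging droplets, identifications can peak at zero DDM, with no low-dose optimum. Even 0.02% can lower the total while slightly raising the share of membrane and extracellular proteins. This is unexplained and not consistent across laboratories, so your pilot should measure it.

Add 13 µL of plain 25 mM TEAB as the reference condition. Allow at least five matched regions for each of the four conditions, which makes twenty runs, plus reagent and empty-membrane blanks. Search each condition separately, then compare identifications, coefficients of variation and missed cleavages. Plan to process the cohort without detergent unless a DDM condition clearly beats that reference.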